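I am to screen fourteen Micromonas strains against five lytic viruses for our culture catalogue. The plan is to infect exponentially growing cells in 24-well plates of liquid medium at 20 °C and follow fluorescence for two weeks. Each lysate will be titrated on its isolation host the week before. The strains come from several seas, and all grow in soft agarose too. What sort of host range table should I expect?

The obvious fear is stale lysate, but fresh titrations will take care of that.

What bothers me more is that every blank in the table will come from one way of growing the cells, while readers will take it as a property of the strain. A test can register a strong interaction faithfully and still miss a weak one that another arrangement would show. Repeating it just repeats the arrangement.

Here the arrangement is liquid culture, and any strain other than a virus's isolation host could give a weak interaction. In the related alga Ostreococcus, strains that survive a virus in liquid can be cleared by it in soft agarose, and occasionally the reverse happens. Nobody knows why. For Micromonas this is only a suspicion, but if it holds, my table will be too sparse and we will catalogue some hosts as resistant.

So I will run all seventy pairs both ways, with the same lysates, starter cultures, light and temperature. Borrowing the Ostreococcus recipe, I will embed cells in 0.15% agarose, spot 3 µl in duplicate and read at seven days, provided the lawns have grown. Where plates and wells disagree, I will repeat with diluted lysate, since separate plaques would show that the virus propagates. The catalogue gets one column per format, and two blanks will read "no lysis detected".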